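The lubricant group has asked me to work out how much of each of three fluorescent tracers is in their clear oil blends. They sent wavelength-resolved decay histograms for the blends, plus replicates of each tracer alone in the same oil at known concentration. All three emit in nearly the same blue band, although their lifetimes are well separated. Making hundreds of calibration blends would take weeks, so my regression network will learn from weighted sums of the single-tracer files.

What will carry over from sums to actual oil? I trust the decays more than the slight spectral contrasts. Normalizing a whole matrix preserves those contrasts, so a small spectral distortion could masquerade as a large change in tracer content, however good my synthetic test scores look. After summing, I'll therefore compute X(λ,t) = M(λ,t)/A(λ), dividing counts by each wavelength's peak height. Faint wavelengths would become amplified noise, so one mask removes them throughout. Real blends follow the same route. Support for this is limited, so I'll check both normalizations against a few weighed blends.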